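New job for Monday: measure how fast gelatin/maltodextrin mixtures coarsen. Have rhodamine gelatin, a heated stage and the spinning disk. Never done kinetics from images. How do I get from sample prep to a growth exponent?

Quench a hot, uniform mixture to a fixed temperature, film it, and fit domain size against time on log axes.

1. Dissolve gelatin at 60 °C and maltodextrin at about 90 °C. Try roughly 5% of each by weight, with a few percent of the gelatin labelled. Scout concentrations beforehand for a mixture that is clear hot and clouds on cooling, since grades vary.
2. Load hot into a prewarmed, sealed chamber 200 to 500 µm deep.
3. Quench to about 35 to 40 °C, staying above gelatin's gel point. Time from the quench, and measure the sample temperature directly.
4. Image at least 30 µm from the glass with a 20× air objective, which won't draw away heat. Take frames every 2 to 5 seconds initially, then every 30 seconds for an hour.
5. Correct uneven illumination, radially average each frame's FFT power spectrum, and calculate L = 2π/q from the peak. For sparse droplets, segment and use mean radius instead.
6. Fit log L against log t, ideally over a decade or more, in three independent runs. Stop when L reaches about a fifth of the field or chamber depth, or settling begins.

Expect a slope near 1/3 for ripening or Brownian coalescence, and approaching 1 for bicontinuous flow. A plateau usually means gelation, and maltodextrin also gels slowly, so make it fresh. If you size domains with a distance map and growth seems to stall, look for small gelatin droplets inside the dark domains, since the map treats them as walls. Confirm in a z-stack that they are isolated, then count them as part of the domain and remeasure.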